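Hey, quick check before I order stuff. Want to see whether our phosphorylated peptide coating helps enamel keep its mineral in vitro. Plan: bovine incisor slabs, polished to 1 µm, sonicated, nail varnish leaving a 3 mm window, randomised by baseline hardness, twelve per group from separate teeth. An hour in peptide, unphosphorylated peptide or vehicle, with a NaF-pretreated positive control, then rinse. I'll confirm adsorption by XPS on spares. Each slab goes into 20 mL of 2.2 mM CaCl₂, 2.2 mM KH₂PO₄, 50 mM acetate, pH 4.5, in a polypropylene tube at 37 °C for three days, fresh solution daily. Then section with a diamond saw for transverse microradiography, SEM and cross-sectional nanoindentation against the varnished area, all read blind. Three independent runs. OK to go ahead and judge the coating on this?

Transverse microradiography measures X-ray attenuation, which in enamel comes overwhelmingly from mineral. A thin peptide film contributes almost nothing, so it cannot pass for preserved enamel, and the depth profile separates a surface deposit from protection of the tissue underneath. SEM or surface hardness alone would be easier to fool, but you have a direct mineral measurement, supported by cross-sectional indentation and a varnished reference on each slab.

I also considered whether the bath could make every group look protected. It contains calcium and phosphate, but at pH 4.5 very little of that phosphate is in the fully deprotonated form, so the solution remains undersaturated with respect to enamel. It should produce a subsurface lesion with a reasonably intact surface, which suits microradiography. Three days should give a depth of very roughly tens of micrometres to a hundred. With 20 mL replaced daily over such a small window, dissolved mineral is unlikely to stall the attack. An ineffective coating should therefore look like vehicle, while fluoride shows whether the assay can detect protection.

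Peptide carried into the bath could bind calcium or buffer acid, but after rinsing there should be far too little to matter at these concentrations. Separate tubes prevent fluoride from reaching other groups. Enamel's own phosphorus would mask the peptide's phosphorus in XPS, but nitrogen relative to vehicle provides a usable adsorption signal. The unphosphorylated peptide tests whether phosphorylation matters, whether through better binding or otherwise. The coating might also desorb in acid, but that would be a real limitation of the coating, which this test ought to expose.

I would go ahead as planned, using integrated mineral loss relative to vehicle as the basis for your judgement. I am fairly confident that none of these risks would mislead you about whether the coating helps enamel retain mineral under this acid challenge in vitro, which is the question you have set out to answer.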